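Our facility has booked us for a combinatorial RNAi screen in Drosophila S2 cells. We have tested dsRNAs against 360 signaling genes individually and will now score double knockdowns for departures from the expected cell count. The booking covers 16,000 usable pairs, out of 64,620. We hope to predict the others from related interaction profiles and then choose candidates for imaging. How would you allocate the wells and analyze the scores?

With three quarters of the matrix unmeasured, I would concentrate the wells on a reference panel. Randomly dispersed pairs leave two genes about 22 partners in common, calculated as gene count times coverage squared. Such short comparisons probably select the wrong neighbors too often, and a panel offers twice the overlap.

1. Reserve 800 pairs for validation.
2. Select 45 genes at random. Combine them with the other 315 and with each other, using 15,165 pairs.
3. Draw the validation pairs randomly from among those 315 genes, and hide their scores throughout modeling.
4. Rank neighbors by Euclidean distance across common partners, adjusted for partner count.
5. For each pair A–B, gather A's scores with B's five closest available neighbors, the converse five, and 25 scores between the two neighborhoods, going down the rankings past gaps. Fit a linear regression to these 35 features using measured pairs.

Support for panels is uneven, and fly cells may behave differently. Check the correlation between predicted and observed validation scores before choosing imaging candidates. Be especially cautious about genes unlike any panel member.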